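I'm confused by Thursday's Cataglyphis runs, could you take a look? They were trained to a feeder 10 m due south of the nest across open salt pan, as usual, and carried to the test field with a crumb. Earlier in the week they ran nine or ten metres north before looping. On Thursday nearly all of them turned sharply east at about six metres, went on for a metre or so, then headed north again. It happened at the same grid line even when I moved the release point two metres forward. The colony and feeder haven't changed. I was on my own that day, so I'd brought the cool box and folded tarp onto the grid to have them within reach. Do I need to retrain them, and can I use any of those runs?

They were most likely steering around the cool box and tarp, which are conspicuous on open pan. The turn stayed at one grid line when you moved the release point, so it was tied to that place, and resuming north suggests their home vector was intact. You don't need to retrain.

Move the gear well out of sight, keep low and away from their course, and run five or six fresh ants. If the jog persists, check that line for spilled food, meltwater or disturbed crust, or shift the grid.

Thursday's initial headings are probably usable if they match earlier days. Flag them, and leave those runs out of straightness, path length and search-onset analyses, since the detour could affect all three.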